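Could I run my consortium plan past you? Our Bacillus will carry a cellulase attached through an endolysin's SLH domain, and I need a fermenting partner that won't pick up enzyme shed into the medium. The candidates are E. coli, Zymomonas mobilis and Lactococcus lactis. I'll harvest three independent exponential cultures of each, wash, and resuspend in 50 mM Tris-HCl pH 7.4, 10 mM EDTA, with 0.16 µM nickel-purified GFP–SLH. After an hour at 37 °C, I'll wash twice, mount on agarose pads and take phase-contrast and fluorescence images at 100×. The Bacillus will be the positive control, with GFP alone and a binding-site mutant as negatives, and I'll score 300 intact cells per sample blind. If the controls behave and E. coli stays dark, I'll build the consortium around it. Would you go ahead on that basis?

Your decision rests on a dark cell in the assay predicting a clean cell in the consortium, so I looked at whether the two would present the same surface. Tris with 10 mM EDTA removes the divalent cations that hold the Gram-negative outer membrane together, releasing a substantial share of its lipopolysaccharide and associated material. After an hour, E. coli and Zymomonas could look intact by phase contrast while having quite altered surfaces.

That could mislead in either direction. A leaky outer membrane might admit the probe to wall material it would never normally meet, making a suitable partner look sticky. This would not undermine a dark result. However, stripping surface polymers and removing calcium and magnesium could also abolish binding that would occur in medium. Bright Bacillus would not exclude this, because its ligand is covalently anchored to the wall and should survive EDTA. Both negative controls would stay dark either way.

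Growth state matters for a related reason. SLH domains typically recognise pyruvylated wall polysaccharides. E. coli lacks the Bacillus polymer, which favours your choice, but it can make pyruvylated colanic acid under stress and usually makes little during exponential growth at 37 °C. Cross-binding is only a possibility, but these cells would barely test it.

I am less worried about the probe concentration and washes. They could miss weak binding, but the Bacillus control shows whether attachment of the strength you rely on survives them. GFP is also a reasonable substitute for cellulase when the question concerns the anchor.

I think E. coli will probably prove suitable, but I am fairly sure this version of the assay leaves a real risk of false reassurance. I would make one change before committing: run it under consortium conditions, using cells grown in that medium to the intended fermentation stage, and binding and washing in the same medium without EDTA. If E. coli stays dark there while Bacillus is bright, build around it.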